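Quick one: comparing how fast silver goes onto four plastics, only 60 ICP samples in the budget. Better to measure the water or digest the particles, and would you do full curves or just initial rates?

Digest the particles and run sparse full curves. Plastics often take up only a few percent of the dissolved silver, which disappears into the error of a water measurement. Initial rates alone are easily missed and can't distinguish a faster plastic from one that simply holds more.

I'd spend the 60 samples like this:

1. Use 6 for a pilot, measuring your likely strongest and weakest sorbers at 15 minutes, 4 hours and 48 hours to check signal and timing.

2. Use 40 for the curves, with four plastics, five times and duplicate independent vials. Start from 10 minutes, 1 hour, 6 hours, 24 hours and 72 hours, adjusting after the pilot to reach the plateau.

3. Use 4 for unexposed plastics, one of each.

4. Use 6 for water, covering the starting solution, a plastic-free control and one final sample per plastic.

5. Use 4 for two procedural blanks and two spike recoveries.

For ICP-MS, a reasonable start is 100 mg of plastic in 50 mL of 50 µg/L silver, added as nitrate. Keep pH and shaking constant, work in the dark, and use a low-chloride medium unless salinity is part of the question. Match particle sizes as closely as possible, or you'll largely be comparing surface areas.

Filter quickly, give every sample the same brief rinse, and transfer the particles to a clean vessel so that silver on the walls and filter isn't counted. Microwave digest in nitric acid, then make up with enough HCl, around 5 to 10%, to keep silver dissolved, matching your standards. Without a microwave, an acid leach is fine if a couple of digested residues confirm recovery.

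Provided depletion stays below 10%, fit q = qe − (qe − q0)exp(−kt), leaving q0 free and omitting the (0,0) point. Forcing the curve through zero lets fast early uptake inflate k by a different amount for each plastic, which can change the ranking. Compare k and the plateau qe separately, and treat small differences in k as unresolved with only five times.

Measuring water is better if you expect more than about 20 to 30% removal, as can happen with fine or weathered material, though the fit must then allow for depletion. Initial rates are better if you only need to rank early uptake and it is linear, in which case use three early times with four replicates. That ranking may not hold for time to equilibrium.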